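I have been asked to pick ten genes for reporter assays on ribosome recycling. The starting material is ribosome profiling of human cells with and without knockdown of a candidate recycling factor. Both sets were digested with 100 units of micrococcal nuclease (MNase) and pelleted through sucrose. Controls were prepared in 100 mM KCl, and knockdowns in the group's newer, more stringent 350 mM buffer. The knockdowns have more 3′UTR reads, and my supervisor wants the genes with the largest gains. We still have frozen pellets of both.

I should remake both sets under the same salt and digestion conditions before ranking anything. It is tempting to think that reads surviving the stringent buffer must be especially real. But 3′UTR footprints tolerate salt and are digested more readily than coding footprints, so mild MNase at 350 mM can leave a larger share than at 100 mM, up to about a quarter of mRNA reads. The buffer alone could produce our gain.

1. I want to retain this signal, so I will start with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units for 40–60 minutes at room temperature. Lysate input and detergent must match too, since Triton X-100 can raise the share relative to NP-40 with deoxycholate. These conditions will not give me useful reading frames.

2. The evidence is thin and other labs' findings are mixed, so I will first titrate MNase on split lysate at both salts. Equal units need not mean equal digestion. If the gap closes at matched digestion, enzyme activity is the likely cause.

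3. I will judge that match by sucrose gradients, footprint lengths and the 18S rRNA read share. RNase I cannot be my neutral reference, because it favors short transcripts and can damage small subunits in high salt.

4. I will calculate 3′UTR reads divided by all mRNA reads. For genes with at least 100 reads, I will plot each gene's share against 3′UTR length divided by transcript length, since length may explain over half the variation.

5. I will look for shorter fragments whose density fades gradually past downstream stops, which would argue against readthrough.

6. I will test their origin with tagged-ribosome purification, a search for binding-protein motifs and foreign RNA added before digestion.

Only gains that persist in matched replicates go on the list. Even those could reflect RNA bound to ribosome surfaces rather than post-termination ribosomes.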